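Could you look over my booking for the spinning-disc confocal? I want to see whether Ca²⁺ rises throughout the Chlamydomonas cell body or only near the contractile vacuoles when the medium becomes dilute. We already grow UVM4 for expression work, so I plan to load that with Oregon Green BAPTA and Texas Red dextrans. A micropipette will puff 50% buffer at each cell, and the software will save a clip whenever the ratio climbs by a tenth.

Replace UVM4, which is wall-deficient, with a walled wild type. Lacking a wall does not make cells generally more osmosensitive: they may react strongly to NaCl yet give you no dilution spikes to map. That pattern is not firmly established, so compare both strains if UVM4 matters to you. Surround the cell rapidly with deionized water plus 50 µM CaCl₂, because 50% buffer is too weak. Finally, record continuously and score ratios exceeding 1.03 times baseline for two successive frames. Your present trigger would discard most real spikes.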